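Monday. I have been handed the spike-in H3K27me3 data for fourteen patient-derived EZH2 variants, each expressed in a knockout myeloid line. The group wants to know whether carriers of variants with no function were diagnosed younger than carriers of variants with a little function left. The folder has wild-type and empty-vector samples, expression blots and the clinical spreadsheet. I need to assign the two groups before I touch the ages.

My grouping hinges on what "no function" reads as. Empty vector could read too high: knockout raises EZH1, while adding back EZH2, working or not, lowers it. Subtracting that apparent compensation would put weak variants among the nulls.

I'll request a parallel run including catalytically dead EZH2, then calculate 100 × (variant − dead)/(WT − dead) per replicate, interpreting only constructs that express and assemble normally. The EZH1 link is correlative and comes from one line, so I also want EZH1 blots and our own gap between empty vector and dead. The ages can wait.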